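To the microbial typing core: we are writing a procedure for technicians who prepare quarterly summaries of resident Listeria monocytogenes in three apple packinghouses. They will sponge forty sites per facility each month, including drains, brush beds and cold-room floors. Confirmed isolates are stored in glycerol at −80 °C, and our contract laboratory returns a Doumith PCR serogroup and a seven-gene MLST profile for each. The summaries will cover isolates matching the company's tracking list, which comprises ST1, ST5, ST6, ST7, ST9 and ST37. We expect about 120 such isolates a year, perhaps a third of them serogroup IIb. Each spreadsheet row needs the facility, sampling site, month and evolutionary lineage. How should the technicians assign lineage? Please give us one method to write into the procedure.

Lineage could be taken from either result that the contract laboratory already returns. The Doumith serogroup usually tracks it, with IIb and IVb indicating lineage I, and IIa and IIc indicating lineage II. That assay scores only a few marker genes, however, and unusual strains, including some from lineage III, can give misleading patterns. Seven-gene MLST reflects ancestry more directly, and technicians must already read the sequence type to decide whether an isolate belongs in the summary.

Packinghouse isolates could differ from the clinical and food strains on which the familiar assignments rest, since orchard soil can bring in rare lineages and novel types. That would matter in a survey of everything recovered, but these summaries cover only six common, well-characterized sequence types. An isolate matching one has the same seven alleles whether it came from a drain or a patient. Recombination within those genes would ordinarily change its sequence type and remove it from the list, while exchange of a serogroup marker would leave its lineage unchanged.

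The large IIb share raises no difficulty either. ST5 is normally IIb and commonly persists in food facilities, so it could readily account for a third of the isolates. An unrelated strain with a similar PCR pattern would be excluded by its sequence type. Storage at −80 °C should not alter either result. Genome sequencing would help distinguish persistence from repeated introduction, but it would add nothing to the lineage column for these types.

The procedure should therefore use a fixed lookup from sequence type, which can be adopted with very high confidence: “Assign lineage from the MLST sequence type reported by the contract laboratory. Enter lineage I for ST1, ST5 and ST6. Enter lineage II for ST7, ST9 and ST37.”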